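# Ordering sperm injection and spindle transfer in mouse oocytes

## Transferring first costs zygotes

In metaphase II mouse oocytes fused with HVJ-E, transferring the spindle and allowing the usual 1–2 hours of recovery before intracytoplasmic sperm injection (ICSI) lowers normal fertilization by roughly 20 percentage points compared with injecting first. Injecting first keeps it near ICSI-only levels. Results differ between labs, so check this on your own oocytes.

With transfer first, some oocytes activate and reach anaphase before sperm arrives. Calcium entry during manipulation may trigger this, and activation may explain the fertilization gap, but neither has been shown. Ageing during recovery or injection injury after fusion could also explain the gap.

## Inject, then exchange spindles

Collect oocytes 16–18 hours after hCG and culture for 30–60 minutes.

1. Inject sperm into the intact recipient.
2. Move it immediately into 2.5 µM cytochalasin B for 5–10 minutes.
3. Open the zona with a laser and remove the spindle with a pipette of 15 µm inner diameter.
4. Aspirate the donor spindle in the same way. To cut mitochondrial carryover about fivefold, use a 12 µm pipette instead and trim cytoplasm from this karyoplast, keeping its membrane intact, in a 5:3:2 mixture of 10% polyvinylpyrrolidone, serum substitute and 2.5 µM cytochalasin B.
5. Immediately expose half the karyoplast to HVJ-E for 40–60 seconds, insert it under the recipient's zona, and press it against the membrane for 3–5 minutes.
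6. After fusion, rinse thoroughly in mHTF and culture in KSOM.

The low cytochalasin dose and immediate fusion are workable, but not proven better than alternatives.

Calculate normal fertilization as zygotes with two pronuclei and a second polar body divided by the oocytes that survive both reconstruction and injection, or injection alone for ICSI-only controls.

## Other oocytes and timings

The advantage isn't established for younger oocytes, human oocytes, or transfer that is delayed after injection.

## Choosing your order

Over several sessions, split age-matched oocytes among injection-first, transfer-first and ICSI-only groups, scoring survival separately from normal fertilization. If injecting first consistently does better, adopt it. If both orders match ICSI alone, keep your usual order. If both fall short, review oocyte age, handling and cytochalasin washout. If you can't run this comparison, inject first and transfer immediately.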